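A dip in DNA packaging appears at the ends of yeast unstable transcripts when a whole catalogue is averaged. It comes mainly from doubtful entries, possibly misclassified stable transcripts. Confirmed members show no clear dip.

People watching their own hand and a rubber one being brushed can feel that both are theirs. A wrong-sided rubber hand weakens ownership but seems to spare the doubled touch, so averaging both ratings blunts the change.

In each, merging unlike parts yields a faint version of something belonging to one.

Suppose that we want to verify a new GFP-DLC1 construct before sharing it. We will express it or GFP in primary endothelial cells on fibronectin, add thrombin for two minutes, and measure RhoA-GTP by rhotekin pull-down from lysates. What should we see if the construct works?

Lysis also merges unlike parts, letting the unaffected ones swamp the rest.

| Case | Carries the effect | Dilutes it |
|---|---|---|
| Yeast | Doubtful entries | Confirmed entries |
| Hands | Ownership | Touch |
| Cells | Basal Rho | Remaining Rho |

Expect efficient activation in both lysates, making a good construct look faulty. DLC1 can block Rho activation at the basal membrane without lowering total RhoA-GTP.

Ratings can be separated afterwards, but a lysate cannot. Instead, image the active-Rho relocation sensor dT-2xrGBD in living cells by total internal reflection fluorescence (TIRF). Divide each cell's signal by its prestimulus mean. With a working construct, the trace should stay flat while GFP and catalytically dead controls rise.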